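A microbiologist would naturally assume that catalase, which breaks down peroxide, removes only peroxide's part of honey's action on bacteria. Yet it can also shorten the growth delay caused by methylglyoxal in the honey, for reasons still unsettled. Peroxide then appears stronger than it is.

An enzymologist might equally assume that valinomycin merely discharges a vesicle's voltage, freeing a charge-moving enzyme to run faster. It can also inhibit one nitric oxide reductase directly, masking that gain. Both reagents have a second way of reaching the measurement.

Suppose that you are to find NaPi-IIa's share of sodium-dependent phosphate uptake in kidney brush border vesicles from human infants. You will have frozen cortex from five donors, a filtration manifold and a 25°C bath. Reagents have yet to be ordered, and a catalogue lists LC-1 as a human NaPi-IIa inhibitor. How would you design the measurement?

The tempting design equates what a reagent removes with what its advertised target does. Any other affected process is then entered under the wrong name, and its role determines the direction of the error.

| Part | Honey | Reductase | Kidney |
|---|---|---|---|
| Reagent | Catalase | Valinomycin | LC-1 |
| Intended target | Peroxide | Voltage | NaPi-IIa |
| Also affected | Methylglyoxal's action | The enzyme | NaPi-IIb/c |
| Estimate | Too high | Too low | Too high |

Analogy prompts the search, but the last column depends on known pharmacology. LC-1 blocks all three SLC34 transporters, so in human vesicles it awards NaPi-IIa roughly 20–40 percentage points too many.

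Order the selective inhibitor BAY-767 as well, and titrate both between 1 nM and 100 µM to look for plateaus. Measure triplicate ten-second uptakes with vehicle, BAY-767 or LC-1, all at 1% DMSO. Call the respective NaCl-minus-KCl values V, S and P, and check that V ≥ S ≥ P within error. For each donor, assign P/V to non-SLC34 transport, (S − P)/V to NaPi-IIb/c, and only (V − S)/V to NaPi-IIa.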